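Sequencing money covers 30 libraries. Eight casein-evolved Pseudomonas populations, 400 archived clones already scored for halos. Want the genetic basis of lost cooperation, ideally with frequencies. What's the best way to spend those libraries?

I'd split them between whole populations, which give frequencies, and clones, which link mutations to phenotype:

1. Use one library for your ancestor at 50 to 100-fold coverage, so you can exclude differences from the reference that were already there.
2. Use eight for the endpoint populations at about 200-fold, which detects variants down to roughly 5%. Extract with minimal regrowth to preserve frequencies.
3. Use 16 for suspected cheats at 40 to 60-fold, two per population, choosing different phenotypes where possible.
4. Use five for halo-positive clones from different populations that also grow well alone on casein, to help separate general casein adaptation from loss of cooperation.

If this is P. aeruginosa, rescreen your halo positives first, since rpoS mutants clear milk normally but cheat on a secreted aminopeptidase. Stamp them onto ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, with ancestor and rpoS controls since this proxy may not hold outside PAO1. Clones that barely grow in 24 hours should share those 16 libraries with the halo negatives.

Paired 150 base reads analysed with breseq will do, using polymorphism mode for the populations. Look for genes hit independently in several lines, check deletions and insertion sequences, and compare each gene's summed allele frequencies with the matching plate counts. Confirm the main candidates by complementation.

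Before committing, Sanger sequence the obvious regulator in a few halo negatives per population: lasR for P. aeruginosa, or gacA and gacS for P. fluorescens. You can then spend the clone libraries on unexplained suspects.

If you have no population stocks, pool each population's suspected cheats in equal amounts instead, and multiply allele frequencies by its fraction of suspects. That's also the better design if they are rare.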